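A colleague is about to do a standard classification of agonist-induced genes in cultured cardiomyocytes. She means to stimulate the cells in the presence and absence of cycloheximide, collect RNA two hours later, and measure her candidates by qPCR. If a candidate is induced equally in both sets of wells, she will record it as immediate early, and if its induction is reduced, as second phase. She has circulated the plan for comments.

Most people would start with the same single harvest, since two hours gives many genes time to respond. The weak point is the conclusion drawn from equal induction. In serum-starved neonatal rat ventricular myocytes given endothelin-1, cycloheximide inhibits the induction of some transcripts by 20–80% at 1 h but makes no clear difference at 2 h. Other transcripts stay inhibited, so seeing the drug work on a few genes does not vouch for the rest. With another agonist or myocyte preparation, she should likewise regard late resistance alone as inconclusive.

Why the gap closes is unsettled. Signaling triggered by the drug may eventually raise transcripts that need new protein, or side effects may merely delay true immediate early transcripts. The same revision serves in both cases.

1. Choose induced candidates from an agonist time course and note when each first rises.
2. Set up untreated, agonist-only, cycloheximide-only and combined wells. The drug-only wells matter because cycloheximide changes many cardiomyocyte RNAs by itself.
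3. Start with 20 μM cycloheximide, added 10 minutes before the agonist, and use three independent replicates.
4. Harvest all four conditions at first rise and again later, typically at 1 and 2 h. This is the most important change. The later harvest stays because some transcripts rise only then.
5. Class as immediate early any candidate that drug alone induces over twofold more strongly than the agonist does.
6. For the others, work out how much of the agonist-driven increase is lost at each time. Less than 20% throughout induction indicates immediate early, 20–80% indicates probable second phase, and more than 80% with no drug-only effect indicates second phase.

My recommendation is that she double the plating to include the early harvest, and record a candidate that is halved at 1 h but normal at 2 h as probable second phase.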